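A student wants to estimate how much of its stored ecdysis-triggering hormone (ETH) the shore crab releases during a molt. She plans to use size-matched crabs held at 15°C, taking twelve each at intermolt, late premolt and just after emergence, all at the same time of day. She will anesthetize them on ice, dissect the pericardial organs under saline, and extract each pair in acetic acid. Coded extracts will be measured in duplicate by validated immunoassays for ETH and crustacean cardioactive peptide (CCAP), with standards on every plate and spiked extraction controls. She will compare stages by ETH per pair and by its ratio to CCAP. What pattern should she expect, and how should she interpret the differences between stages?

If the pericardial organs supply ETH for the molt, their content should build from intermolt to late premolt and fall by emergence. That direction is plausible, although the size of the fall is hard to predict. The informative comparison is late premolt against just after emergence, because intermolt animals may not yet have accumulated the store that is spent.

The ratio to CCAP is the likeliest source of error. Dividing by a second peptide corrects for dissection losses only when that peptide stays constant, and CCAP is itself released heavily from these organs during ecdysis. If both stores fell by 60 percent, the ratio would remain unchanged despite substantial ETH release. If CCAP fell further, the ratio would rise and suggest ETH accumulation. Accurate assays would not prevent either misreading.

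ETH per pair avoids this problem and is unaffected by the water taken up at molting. It does assume complete recovery, however. Would dissection losses be random, or worse in one group? Molting changes the animal's tissues, and twelve crabs cannot average away a loss tied to stage. Only experiment reveals how serious this is here, and the evidence so far is thin. The organs turn almost transparent and tear easily around the molt, and most ETH sits in small regions of the anterior and posterior bars. Missing these can remove roughly nine tenths of the ETH while sparing most of the widely distributed CCAP. Neither the ratio nor an extraction spike would expose the error.

She should inspect every pair under the microscope before extraction and retain only those with these regions intact, recording how many fail at each stage. A premolt to postemergence fall among complete pairs can be reported as net depletion, with CCAP shown separately, though whether the store really falls is uncertain. If completeness cannot be confirmed, she should withhold the fraction and test for release in closely staged hemolymph samples.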